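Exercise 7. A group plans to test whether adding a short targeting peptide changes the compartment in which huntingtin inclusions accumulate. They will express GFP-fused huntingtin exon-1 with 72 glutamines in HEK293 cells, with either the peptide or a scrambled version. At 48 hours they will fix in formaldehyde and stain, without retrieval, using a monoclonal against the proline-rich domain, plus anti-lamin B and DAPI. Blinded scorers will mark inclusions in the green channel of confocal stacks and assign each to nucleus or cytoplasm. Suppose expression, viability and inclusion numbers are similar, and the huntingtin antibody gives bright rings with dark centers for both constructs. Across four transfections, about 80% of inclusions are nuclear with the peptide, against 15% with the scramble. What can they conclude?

The odd observation is the ring, so let us see whether it touches the measurement. A huntingtin inclusion is densely packed, and formaldehyde crosslinks it further. An antibody can bind the surface while failing to reach epitopes inside, which would give a bright rim and a dark center. That is the likeliest explanation, and the pattern appears with both constructs.

The scorers, however, mark inclusions by GFP, which is part of the protein and needs no access from outside. They assign compartments with lamin B and DAPI. Much longer antibody incubation or harsh retrieval might fill in the rings, but it would move no inclusion across the nuclear envelope.

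Could a cytoplasmic inclusion pressed into a nuclear indentation be called nuclear? Occasionally it could, but confocal stacks with a lamin outline are well suited to resolving that, and such errors would hardly create a gap of 65 percentage points. Blinding guards against wishful scoring. Similar expression, viability and inclusion numbers argue against unequal loading or selective loss of cells, while the scramble controls for adding a peptide of that composition.

Next, think about the 48 hours. Much earlier, there might be too few inclusions to compare. Much later, cell death and damaged nuclear envelopes could blur or distort the difference. Here inclusions have formed and survival is comparable, so the time is informative, although the percentages need not hold on other days. Likewise, a much shorter glutamine tract might barely aggregate, and a much longer one might aggregate before it could be transported. At 72 glutamines there is evidently room for the peptide to act.

They can conclude that the peptide shifts inclusion accumulation from mainly cytoplasmic to mainly nuclear in these HEK293 cells at 48 hours. I am quite confident of that, provided the shift appears across the four transfections, which should be reported as the replicates. Whether inclusions form in the nucleus or arrive afterward remains open, but the rings require no further experiment to support the claim about location.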